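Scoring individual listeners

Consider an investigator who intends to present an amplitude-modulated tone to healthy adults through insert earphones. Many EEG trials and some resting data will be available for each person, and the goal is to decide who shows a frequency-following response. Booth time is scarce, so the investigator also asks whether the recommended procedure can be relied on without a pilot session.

The usual approach tests the carrier frequency alone, and so misclassifies the occasional healthy listener who passes only at the upper sideband. Switching to the sideband is no solution, because it is detected less often. Both should be tested.

Before viewing responses, list fc, fc − fm and fc + fm, where fc is the carrier and fm the sinusoidal modulation rate. Phase locking to any of these is a frequency-following response. Remove those coinciding with mains harmonics, and handle the envelope response at fm separately.

Average trials in the time domain and then compute the spectrum. About 1,140 accepted trials of a 450-ms tone at Fz is workable. With alternating polarity, subtract the two averages, as adding them cancels the carrier and sidebands.

Apply one criterion to all listeners. A serviceable test subtracts resting power, compares each bin with the mean of the others by permutation, and requires a significant peak within ±2 Hz of a target. Run the complete rule on separate, matched silent epochs, tightening it if the added targets push false positives above the intended rate. Finally, record with the earphone tube clamped. Leakage contains sidebands too, so surviving peaks cannot be treated as neural.

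The frequency list, mains exclusions and polarity arithmetic need no pilot. The false-positive rate and freedom from leakage must be measured on the local setup. The gain in detections also needs checking, by counting sideband-only passes. Its slim support comes from the 260-Hz sideband of a fixed-polarity 220-Hz tone fully modulated at 40 Hz, and does not establish the pattern for lower sidebands, other tones or patients. At 440 Hz with 80-Hz modulation, expect the carrier to suffice.

When nothing passes, review noise and trial count and report "not detected," without inferring impairment. Reserve booth time for both controls, count any carrier or sideband that clears them, and report which passed, without treating a sideband-only listener as abnormal.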